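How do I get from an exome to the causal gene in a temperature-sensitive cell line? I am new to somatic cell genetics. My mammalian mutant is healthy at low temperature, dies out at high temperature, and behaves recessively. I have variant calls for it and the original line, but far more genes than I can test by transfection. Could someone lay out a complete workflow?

Best answer: Plan for two possibilities. Heat may disable a mutant protein that cells always need, or it may make them reliant on a protein they have already lost. The popular shortcut of choosing unstable missense variants in essential genes misses the second case. Above all, keep truncations, and do not downgrade genes for being nonessential at 37 °C.

1. Culture the cells for roughly a day at each temperature. Stain DNA, tubulin and actin to see which stage goes wrong.

2. Subtract parental variants and take the homozygous or hemizygous remainder. Accept missense changes, in-frame indels, and nonsense, frameshift or canonical splice variants anywhere in a gene.

3. Sort by relevance to the defect you saw. This does most of the narrowing and assumes nothing about protein stability. Allow related processes, because mutations in one gene can look different between lines. Lean less on annotation if the cells just stop without a distinctive defect.

4. Form two groups: conserved missense changes in essential genes, and truncations or damaging missense changes whatever the essentiality. Start with good functional matches from each, then share out any spare slots.

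5. Move a gene up if independent mutants also hit it. Having paralogs is no reason to drop it, as they may not cover its job. Nor do normal protein levels, localization or standard assay activity exonerate a missense allele.

6. Introduce the cDNAs. The wild-type version should restore both growth and morphology, and the mutant version should not. Check whether your mutant contains the protein when grown cool.

7. Disrupt the gene in the original line, isolating clones at the permissive temperature. Compare them there, at 37 °C and at the restrictive temperature. A heat-sensitive knockout that re-expression rescues shows that the need for the gene changes with temperature.

Evidence for such nulls is narrow, so their frequency is unknown, and the threshold may vary with cell type. Step 7 checks your own case. Many classical mutants really do have heat-labile proteins, so keep both groups, and do not use these filters for dominant traits.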